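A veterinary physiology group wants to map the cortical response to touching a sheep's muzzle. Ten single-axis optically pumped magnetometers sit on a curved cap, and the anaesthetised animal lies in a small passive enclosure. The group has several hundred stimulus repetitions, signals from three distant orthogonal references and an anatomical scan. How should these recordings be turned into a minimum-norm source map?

Each sensor measures the local field along its own axis. After filtering, bad-channel removal and reference regression, distant disturbances can still leave a nearly uniform field b. Stacking the n unit axes as rows of N gives

y = Ls + Nb + e,

where L is the lead field, s is cortical activity and e is other noise.

Define M = I − N pinv(N). Since MN = 0,

My = MLs + Me.

This is first-order homogeneous field correction. It follows that the inversion must use ML, with covariances from corrected data, at rank n − 3.

A source with lead field l retains the fraction a = ‖Ml‖/‖l‖, possibly only half, which makes skipping the correction look prudent. But if baseline noise retains the fraction r, signal-to-noise ratio scales roughly by a/r. When Nb dominates, r can be far smaller than a.

Weak interference, or nearly parallel sensors covering one field lobe, can reverse that advantage, and a gain in sheep is not assured. Therefore, analyse identical trials both ways. Keep the correction if |peak mean − baseline mean| / baseline standard deviation improves at sensors and sources and the maximum remains anatomically plausible.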